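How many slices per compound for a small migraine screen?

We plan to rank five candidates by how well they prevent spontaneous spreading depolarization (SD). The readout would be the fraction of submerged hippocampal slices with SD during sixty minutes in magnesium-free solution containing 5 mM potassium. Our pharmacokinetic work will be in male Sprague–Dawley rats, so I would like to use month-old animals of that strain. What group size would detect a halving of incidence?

First secure a high control rate, which means using C57BL/6 mice aged three to five weeks and a chamber with flow above and below the slice. About 80% of those slices develop SD within the hour. With flow on top only, expect about 20%. Rats like yours give little or no SD even with dual flow, although roughly three quarters of slices have seizure-like events. Your compounds would have almost nothing to prevent.

If matching the pharmacokinetic species is essential, check before spending money on the change:

1. Cut about six rat and six age-matched mouse slices, horizontal and 350 μm thick, using several animals.
2. Alternate the species in a dual-flow chamber at 32°C, delivering your solution at 5–7 mL/min.
3. Record from CA3 in DC mode for sixty minutes. A negative shift of a few millivolts that recovers slowly is SD. Burst trains with little shift are seizure-like events.

Should both species fail to give SD, examine flow, slice health and the DC recording. Should the rats give SD, keep them and calculate group sizes from that rate.

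If SD appears only in mice, staying with rats means changing the assay. Seizure-like events won't answer your migraine question. You could try a true interface chamber, but spontaneous SD may be rare there, and waits can reach two hours, though that figure is only anecdotal. Focal potassium is the thing to try if blocking a triggered event would satisfy you.

For the screen as you describe it, go with mice and dual flow. Detecting a drop from 80% to 40%, with 80% power at a two-sided 5% level, takes roughly 25 independent slices per group. Start from that number, increase it for the five comparisons and for slices sharing an animal, and run vehicle controls every day.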